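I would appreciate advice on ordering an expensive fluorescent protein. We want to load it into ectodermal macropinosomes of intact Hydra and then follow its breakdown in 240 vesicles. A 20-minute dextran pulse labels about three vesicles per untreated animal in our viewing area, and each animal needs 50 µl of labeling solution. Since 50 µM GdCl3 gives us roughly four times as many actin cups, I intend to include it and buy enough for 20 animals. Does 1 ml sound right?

I would budget 4 ml, plus an allowance for piloting. You need 240/3 = 80 animals at 50 µl each. With 1 ml, you would likely have only about 60 vesicles in which to follow breakdown.

The saving assumes that extra cups become extra loaded vesicles. Yet cups also pile up when they persist or fail to close. In whole Hydra, your gadolinium dose raises their abundance strongly, while a 20-minute dextran pulse reveals no detectable gain in filled macropinosomes. This rests on little evidence, so a small gain is not excluded.

Before buying less, compare treated and untreated animals using dextran. Pulse them simultaneously, wash, relax them in 2% urethane and image without delay, since it damages cells. Include at least three independent preparations of about ten animals per condition, and nest animals within preparations. A pH-insensitive dextran will keep acidification from confusing the count.

Reduce the order only if retained cargo increases, and otherwise leave the gadolinium out. Finally, count vesicles in your first protein-loaded batch, because its detectable yield may differ from dextran's.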